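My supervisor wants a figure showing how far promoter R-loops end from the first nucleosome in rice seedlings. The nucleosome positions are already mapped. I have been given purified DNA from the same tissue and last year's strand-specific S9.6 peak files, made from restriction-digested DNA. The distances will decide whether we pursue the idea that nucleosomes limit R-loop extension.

Those files would mostly give me distances from nucleosomes to restriction sites. I need fresh libraries made with mung bean nuclease, which trims off the displaced strand and cleaves junctions while leaving hybrids largely whole. S1 won't do, since displaced boundaries would corrupt my distances. I'll use 5 U in 100 µl overnight at 37 °C, titrating for our supplier and DNA load. After phenol-chloroform, shearing to about 250 bp and S9.6 pulldown, I'll sequence single-stranded libraries and measure from read-start pileups, treating them as averages across cells.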